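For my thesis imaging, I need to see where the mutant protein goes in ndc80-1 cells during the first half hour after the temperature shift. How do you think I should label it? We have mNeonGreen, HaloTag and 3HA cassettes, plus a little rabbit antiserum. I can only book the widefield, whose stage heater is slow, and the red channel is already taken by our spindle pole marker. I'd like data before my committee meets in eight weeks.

I'd tag ndc80-1 at its C terminus with mNeonGreen. It is bright, suits your red pole marker and avoids the dye loading that makes HaloTag awkward in yeast.

- Tag wild-type NDC80 in parallel as your control for heat effects on fluorescence. Allow two to three weeks for both strains.
- Recover transformants at 23°C, sequence the allele, and compare growth with the untagged mutant at 23, 30 and 37°C. Tagging can worsen a ts allele, so start a heterozygous diploid too.
- Bypass the slow heater. Resuspend log-phase cells in synthetic medium at 37°C in a shaking water bath, and sample at 0, 5, 10, 20 and 30 minutes.
- Fix in prewarmed 2 to 4% paraformaldehyde for about 10 minutes, wash, and image that day. Check first that both colors survive.
- Take z-stacks at 0.3 µm steps and measure signal relative to the poles in about 100 cells per time point, across three cultures.

If you need movies of individual cells, preheat the stage and objective for an hour, then add warm medium to cells on concanavalin A and measure the dish temperature.

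Should mNeonGreen make the mutant sick, try 3HA with immunofluorescence, and build it now so the fallback costs no time. Give it the same sequencing and growth checks, since even a small tag can impair a weakened protein. Save the antiserum, assuming it recognizes Ndc80, to confirm one key time point in untagged cells.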